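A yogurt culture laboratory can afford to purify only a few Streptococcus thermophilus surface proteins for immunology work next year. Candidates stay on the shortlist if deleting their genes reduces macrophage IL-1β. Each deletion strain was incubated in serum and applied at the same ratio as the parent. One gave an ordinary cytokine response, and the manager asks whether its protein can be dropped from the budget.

Dropping it assumes that unchanged output means unchanged activity. Suppose release equals bacteria added × fraction ingested × activity per bacterium. The assay fixed only the first factor, so doubling the second would cancel halving the third.

That model needs testing, since release can be independent of ingestion and opsonization can suppress it. Count internalized bacteria and assay IL-1β for each strain, both opsonized and untreated, across several inputs. Then compare cytokine where intracellular counts coincide. If the mutant falls short there, keep the candidate. Defer the cut until that comparison exists.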